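Under the microscope, wheat line 1AL6 lacks the end of one chromosome arm. Yet some DNA markers from that end still amplify, possibly because the material moved elsewhere. Mappers who trust the line place them too near the centromere.

HepG2 liver cancer cells have the opposite surprise: they barely express the normally widespread enzyme NSD1. An uneventful knockdown can suggest that the enzyme is dispensable, when there was probably little to lose. Each stock differs from what its users assume.

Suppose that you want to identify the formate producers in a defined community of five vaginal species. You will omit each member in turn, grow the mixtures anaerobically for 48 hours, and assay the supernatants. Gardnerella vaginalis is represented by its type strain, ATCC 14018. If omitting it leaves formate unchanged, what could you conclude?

This design also trusts a standard stock's contents.

| Stock | Assumption | Misreading |
|---|---|---|
| 1AL6 | The segment is gone | The marker lies elsewhere |
| HepG2 | The enzyme is present | The enzyme is redundant |
| ATCC 14018 | Fermentation is typical | The species supplies no formate |

HepG2 is the closer match, since you cannot remove an activity that was never there.

You could conclude nothing about the species. ATCC 14018 secretes no detectable formate, and a premature stop codon in its pyruvate formate-lyase gene is the probable cause. UPII 315-A, like other Gardnerella, does secrete it. Rebuild the community with that isolate, after confirming intact reading frames and measuring formate in triplicate 48-hour monocultures against uninoculated medium. Check the other four members likewise, whether or not they are type strains.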